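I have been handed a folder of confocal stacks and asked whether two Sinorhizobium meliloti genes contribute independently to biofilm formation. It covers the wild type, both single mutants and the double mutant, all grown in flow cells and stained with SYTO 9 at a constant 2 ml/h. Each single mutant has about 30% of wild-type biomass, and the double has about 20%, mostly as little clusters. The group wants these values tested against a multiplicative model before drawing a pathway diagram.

Independence predicts 0.3 × 0.3, or 9%, so I could take 20% as a sign of overlapping functions. But that conclusion rests on the weakest strain's signal, and nothing here shows that its clusters were attached. Slow flow can leave settled cells, which SYTO 9 stains even when dead. That background alone could create an apparent genetic interaction. I cannot subtract it, because its size is unknown, and more replicates would only reproduce it.

I need a new run ending in a flush. I will raise the flow through spare wild-type channels until drifting cells clear and biomass plateaus without structural damage. All four strains will then get that same rate and duration, in complete medium at growth temperature. I will view matching fields by transmitted light before and after, return to 2 ml/h, and stain with SYTO 9 and propidium iodide to check viability.

After checking planktonic growth and complementation, I will fit the model to retained biomass. Until then, I will describe the clusters as aggregates of untested attachment and hold back the diagram.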